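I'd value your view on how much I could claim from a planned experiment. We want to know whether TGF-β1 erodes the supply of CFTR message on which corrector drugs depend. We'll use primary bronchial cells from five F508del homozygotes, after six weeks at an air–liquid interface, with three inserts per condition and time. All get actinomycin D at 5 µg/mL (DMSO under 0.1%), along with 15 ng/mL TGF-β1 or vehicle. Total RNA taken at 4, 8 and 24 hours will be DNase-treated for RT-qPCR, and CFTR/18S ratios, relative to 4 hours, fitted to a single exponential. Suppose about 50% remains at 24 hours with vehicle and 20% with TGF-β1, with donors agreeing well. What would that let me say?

My first thought is the denominator, since this dose of actinomycin D also stops ribosomal RNA synthesis. However, existing 18S sits in ribosomes that typically last for days. A modest loss would lengthen both apparent half-lives, and equal loss would cancel between conditions. To create your 2.5-fold gap, 18S would have to fall 60% further with vehicle than with TGF-β1 in 20 hours, which I find implausible.

Next I wonder about a day of actinomycin toxicity. Both arms share it, and losing whole cells removes 18S along with CFTR. TGF-β1 would have to cause substantial, selective loss of CFTR-rich cells to mimic this result, which seems unlikely if the epithelia remain comparably intact.

I also notice that TGF-β1 arrives with the inhibitor, so responses needing new transcription will be largely blocked. That would complicate a negative result, but it doesn't explain away a positive one. It suggests that existing machinery is sufficient for the effect you see.

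For the numbers, I count 20 hours from the 4-hour reference. Half remaining gives a half-life of about 20 hours, while 20% remaining gives about 8.6 hours, a roughly 2.3-fold faster decay. If a single exponential fits, the 8-hour values should be near 87% and 72%.

I would therefore say that TGF-β1 accelerates CFTR mRNA decay in differentiated F508del bronchial cells under transcriptional blockade, shortening its apparent half-life from about 20 to 9 hours. That supports your idea that it erodes the message supply. If those rates held without actinomycin and synthesis were unchanged, the message would settle at roughly 43% of control. To claim that this limits corrector efficacy, I would also want mature CFTR protein or chloride current measured in corrector-treated cultures, with and without TGF-β1 and with no actinomycin.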